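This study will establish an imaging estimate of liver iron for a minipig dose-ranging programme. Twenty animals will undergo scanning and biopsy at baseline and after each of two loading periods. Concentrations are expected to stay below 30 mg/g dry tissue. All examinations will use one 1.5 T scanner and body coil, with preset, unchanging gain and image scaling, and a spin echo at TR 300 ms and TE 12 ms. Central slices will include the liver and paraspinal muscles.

An analysis that divided by muscle out of habit could deliver needlessly wide prediction limits. Under fixed acquisition conditions, the reference can introduce more variation than it eliminates, most notably at short TR and below about 34 mg/g. Its marginal advantage at TR 1200 ms does not apply to this protocol. Unnormalized liver signal will therefore be the primary predictor.

The reader will obtain mean intensity, S, from approximately 10 × 10 mm of homogeneous liver, excluding vessels and artifacts. A matching muscle region will be recorded on the same slice.

The primary model will be ln(biopsy iron) = a + b × S, with a random animal effect and residual variance dependent on signal. Estimates will be reported as exp(a + b × S).

Because prior evidence is limited, a secondary model will substitute liver/muscle for S. We will compare residual scatter within the intended iron range, since rank correlations can conceal differences in precision. Validation will omit each animal in turn and plot percentage differences from biopsy. The ratio will be adopted only if it lowers error.

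Phantom scans will monitor stability. Any change in scanner, coil, gain or scaling will suspend use of the primary calibration.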